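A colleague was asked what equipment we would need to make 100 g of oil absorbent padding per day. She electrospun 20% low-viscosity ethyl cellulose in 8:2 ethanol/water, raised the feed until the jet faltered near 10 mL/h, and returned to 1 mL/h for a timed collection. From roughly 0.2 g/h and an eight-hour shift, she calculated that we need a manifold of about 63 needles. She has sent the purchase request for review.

Hold the purchase, because one needle might meet the target. The arithmetic is sound, but it assumes that the first instability is the upper limit. This solution can become stable again at 100–150 mL/h, where the cone sits inside the needle and emits a continuous jet. The deposit then consists of porous, unbeaded microfibers that are more even than the slowly spun ones.

Before sizing anything, she should spin downward at 30, 60, 100, and 150 mL/h, persisting through any sputtering. This requires a fume hood, a grounded collector, and a pump that tolerates the pressure. She should vacuum-dry and weigh ten-minute collections, then use the fastest repeatably steady setting whose micrographs show distinct fibers without beads.

The needle count is the daily target divided by the product of hourly dry output and running hours. At roughly 20 g/h, a single needle would finish in five hours. That estimate has a narrow basis, so her own weights must decide. She should also test handling, since these pads tend to absorb more oil but tear more easily.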